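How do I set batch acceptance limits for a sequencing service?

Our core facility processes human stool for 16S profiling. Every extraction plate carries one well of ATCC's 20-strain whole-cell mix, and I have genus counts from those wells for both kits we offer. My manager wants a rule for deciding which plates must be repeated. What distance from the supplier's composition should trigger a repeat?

First run a whole-cell mock from a different supplier beside your current one, at least in duplicate with both kits. You need to know whether a good extraction can reach the label before failing plates against it. The ATCC product can show roughly fivefold excess Bacillus with otherwise satisfactory methods, so your rule could reject good plates indefinitely.

Include blanks and matching DNA standards. Set each target to (cell fraction × 16S copies) / (sum of those products), and calculate observed/target by genus. Rough working limits are threefold for cells and 1.5-fold for DNA. A passing DNA standard supports your downstream steps, but cannot tell you whether the kit or the cells are responsible.

If both kits grossly distort ATCC in the same direction and recover the other mock, document that and base future acceptance on the other mock. Do not repeat old plates solely for that distortion. If one kit alone misses both mocks, investigate it.

These limits rest on sparse V4 evidence, so refine them with your own replicates and recheck new lots.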